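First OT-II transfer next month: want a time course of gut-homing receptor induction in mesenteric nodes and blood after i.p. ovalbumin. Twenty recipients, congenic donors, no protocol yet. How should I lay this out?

I'd take four immunized mice on each of days 2, 3, 5 and 7, plus two unimmunized recipients each on days 2 and 7.

Transfer 100,000 naive, CellTrace Violet-labeled OT-II cells i.v. into sex-matched hosts. Next day, give 100 µg ovalbumin with 50 µg poly(I:C) i.p. Keep cell numbers fixed. Early blood phenotyping needs a large transfer, but this can inflate the nodal α4β7+ fraction on day 3, an effect that fades by day 5. Report early values as dose-specific, or add a 5,000-cell group for day 3 nodes.

Collect cardiac blood, mesenteric nodes and spleen for comparison. Stain for viability, CD4, both congenic markers, Vα2, CD44, α4β7 and CCR9, with fluorescence-minus-one controls for both receptors. Report counts and expression by division. Expect few donors in day 2 blood, so acquire everything.

Rehearse the panel on a spare mouse, and check donors for Vα2/Vβ5 beforehand. Some OT-II lines carry the transgene on the Y chromosome and need male recipients.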